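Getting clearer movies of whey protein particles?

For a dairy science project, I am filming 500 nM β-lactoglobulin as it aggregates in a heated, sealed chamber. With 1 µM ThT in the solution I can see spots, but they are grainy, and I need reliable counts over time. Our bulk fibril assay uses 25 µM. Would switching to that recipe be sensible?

Try averaging about 50 frames of 50 ms first. Extra ThT may prevent the very particles you want to count. For dilute p53, 10 µM can be inhibitory, although 1 µM has little effect. Whether your protein responds similarly needs checking.

Run your heating protocol at 0, 0.5, 1, 5 and 10 µM ThT, then give every sample the same final dye level so that brighter staining cannot hide reduced aggregation. Compare spot numbers, areas and intensities. Stay with the minimum that works for filming and agrees with the sample heated without ThT.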